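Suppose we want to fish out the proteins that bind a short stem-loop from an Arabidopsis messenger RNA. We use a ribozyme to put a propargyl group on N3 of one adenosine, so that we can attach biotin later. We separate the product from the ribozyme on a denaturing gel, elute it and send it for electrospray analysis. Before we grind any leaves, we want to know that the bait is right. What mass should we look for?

If you answered plus 38 daltons, you would end up discarding good bait. That value holds for the crude product. Alkylation at N3 lets water attack C2 and open the ring, giving a formamide at plus 56. During gel purification the formyl group goes too, essentially completely, so look for plus 28.03. Run unmodified RNA and a crude aliquot beside your purified sample, and watch for that ten-dalton drop. Then click a little with biotin azide and check for a gel shift, because the aminoimidazole you have made still carries its alkyne.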